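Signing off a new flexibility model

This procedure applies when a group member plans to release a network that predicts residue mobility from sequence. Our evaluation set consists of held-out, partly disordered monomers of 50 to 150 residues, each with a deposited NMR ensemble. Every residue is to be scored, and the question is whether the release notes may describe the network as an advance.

Most people begin by checking for a positive correlation with ensemble variation. Simply ordering predicted coil above strand above helix passes that check, and IUPred, DISOPRED3 and PROFbval fail to improve significantly on that ordering.

1. Calculate per-residue RMSD, averaged over sliding 10-residue windows fitted separately. Local fitting stops distant movements from swamping local variation.
2. Code PSIPRED output as helix 1, strand 2 and coil 3. This shows what secondary structure alone provides.
3. Obtain Spearman correlations with RMSD for both network and code within each protein, because proteins differ in difficulty.
4. Report the median paired difference, its confidence interval and a Wilcoxon signed-rank test. This is the deciding evidence.
5. Adjust for predicted disorder and distance from the chain ends too, because whether the code can replace those adjustments is untested.
6. Read the median correlation against roughly 0.7, which is about what structure-based simulation achieves.

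After a clear win, write only "ranks ensemble spread better", since spotting tails could suffice. Otherwise claim no advantage, and add proteins if the interval is broad.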